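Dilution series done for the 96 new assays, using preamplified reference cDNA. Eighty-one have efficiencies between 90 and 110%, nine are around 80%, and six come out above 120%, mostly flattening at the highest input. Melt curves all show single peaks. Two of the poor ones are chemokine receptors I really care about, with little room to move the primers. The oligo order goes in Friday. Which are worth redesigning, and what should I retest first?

Probably only a few need redesigning. Retest the six above 120% first, along with both receptors. Flattening at the highest input usually means too much template, inhibitory carryover or a baseline error, which new primers won't fix.

- Refit those six today without the top point, and check that the baseline window ends before amplification starts. Keep any that return to 90 to 110% with R² of at least 0.98. Exclude dilute points where replicates drop out, too.
- Rerun the unresolved ones and the receptors in triplicate over six fourfold dilutions, starting tenfold lower, with exonuclease-treated template and a no-template control. Redesign any that remain nonlinear or show extra products on a gel, which a single melt peak can hide.
- Keep the nine near 80% if they are linear and detect low inputs consistently. They can still compare the same gene across samples using their measured efficiency.

For the receptors, sensitivity matters most because their transcripts are often scarce. Try annealing at 58 to 62°C and two or three primer concentrations, remembering that the final conditions must suit the whole panel. I'd order a backup pair for each on Friday regardless, since shifting a primer by two or three bases can help. If those fail, try predesigned probe assays, with a no-RT control for any amplicon within one exon.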